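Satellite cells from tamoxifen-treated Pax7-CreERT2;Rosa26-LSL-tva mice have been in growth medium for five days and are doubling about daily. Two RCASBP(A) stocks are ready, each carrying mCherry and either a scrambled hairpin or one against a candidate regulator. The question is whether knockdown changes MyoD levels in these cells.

Add the virus directly to the medium. Labeling requires entry through TVA and then integration, which division favors. Yield therefore roughly equals cells entered times the chance of integration. In resting adult muscle that chance is low, so you compensate with repeated, concentrated tail-vein doses, avoiding injury. Controls should then remain over 95% Pax7+ and under 5% MyoD+ at three weeks, letting extra MyoD and labeled fibers reveal activation, though mixed results across labs warrant a pilot. Daily doubling removes that bottleneck. Infect normally, confirm knockdown, and compare MyoD in mCherry+ cells.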